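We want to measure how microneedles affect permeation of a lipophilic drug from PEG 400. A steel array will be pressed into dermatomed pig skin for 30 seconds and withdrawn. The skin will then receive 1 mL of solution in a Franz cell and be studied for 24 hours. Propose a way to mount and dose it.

Model answer: Flooding a prepared surface raises the question of whether anything on it could come loose. Macrophages perched on embryonic brain surfaces, for instance, are dislodged during tissue processing and undercounted. Hydrogel needles under liquid can likewise lift before swelling and deliver nothing, unless a grid is clamped over them on a spacer.

That failure requires an object that must remain attached. Here the array has already been removed, and the drug enters through the holes it leaves.

Mount the skin normally, with the treated area centred between the clamped chambers. Pipette the solution straight onto it, seal the donor, and sample under sink conditions alongside unpunctured controls.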